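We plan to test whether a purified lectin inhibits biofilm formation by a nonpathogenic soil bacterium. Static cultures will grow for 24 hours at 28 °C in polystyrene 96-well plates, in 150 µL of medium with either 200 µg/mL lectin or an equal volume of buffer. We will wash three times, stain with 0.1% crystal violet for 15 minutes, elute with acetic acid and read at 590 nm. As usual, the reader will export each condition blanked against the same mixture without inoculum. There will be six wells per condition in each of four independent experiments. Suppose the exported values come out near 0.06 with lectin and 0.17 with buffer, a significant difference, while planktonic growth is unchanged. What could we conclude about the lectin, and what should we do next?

What does the obvious reading require? A fall from 0.17 to 0.06 suggests less biofilm, provided that the subtracted blank matches the background actually present in each inoculated well.

Could killing explain it? Unchanged planktonic growth argues against that. Could erratic washing? That is unlikely to produce a significant difference across four independent experiments. Could the buffer? Both arms receive it.

Are the blanks equivalent, though? Crystal violet also stains protein, and each treated well contains 200 µg/mL × 0.15 mL = 30 µg of lectin, which could adsorb to polystyrene or deposit with medium components. A matched blank corrects for this only if the same amount deposits with and without bacteria. Here, cells and their polysaccharides could bind the lectin and carry it away in the washes, or proteases could digest it. The sterile well would then overstate the background.

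Could that be large enough? The difference is only 0.17 − 0.06 = 0.11. A protein monolayer should contribute little, but aggregates might contribute that much, and the exported values conceal whether they did. If the two blanks are nearly equal, this explanation fails. If the lectin blank is about 0.11 higher, the inoculated wells stained equally, and the whole effect depends on the subtraction.

Would a real reduction prove sugar recognition? No, because a protein coating alone can hinder attachment, but that question matters only once the reduction is established.

So I would conclude only that lectin lowers the blank-corrected signal, and my next step would be to retrieve the raw absorbances and compare the blanks. I think real inhibition is somewhat more likely than an artifact, but I cannot be confident from these exports. If the lectin blank is elevated, I would count attached cells by microscopy before claiming any inhibition.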